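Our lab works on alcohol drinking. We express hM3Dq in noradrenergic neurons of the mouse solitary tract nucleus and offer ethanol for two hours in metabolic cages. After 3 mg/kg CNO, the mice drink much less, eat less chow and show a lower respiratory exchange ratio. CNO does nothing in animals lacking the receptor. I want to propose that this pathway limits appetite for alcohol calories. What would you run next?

I would first turn the CNO down, by as much as a hundredfold. Even 1 mg/kg can excite brainstem cells enough to leave mice in a torpor-like condition, consuming little and living off fat. Such a bout could span your entire drinking session, and mice without the receptor would never show it.

1. Let the animals adjust to the cages for three days, then collect three baseline days.
2. Test vehicle and 0.03, 0.1, 0.3 and 1 mg/kg. Do this without ethanol first, since alcohol itself affects temperature and gas exchange.
3. Track energy expenditure each hour, and check temperature at baseline, 2 hours and 24 hours.
4. Offer ethanol at the doses that preserve both, and base your claim on the lowest that reduces drinking. Measure water and chow too.
5. Test conditioned taste avoidance, because a warm mouse can still feel ill.

These doses come from feeding work in another cell population, so your threshold may differ. For now, label the 3 mg/kg result as possibly reflecting general metabolic suppression.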